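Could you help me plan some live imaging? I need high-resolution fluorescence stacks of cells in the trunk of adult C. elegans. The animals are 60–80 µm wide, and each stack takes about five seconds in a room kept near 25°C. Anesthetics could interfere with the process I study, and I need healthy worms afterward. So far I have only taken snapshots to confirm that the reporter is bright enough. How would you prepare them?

Use Pluronic F127 gel and flatten the worms to half their diameter or slightly less. The gap matters most, because adults need friction against glass as well as the gel's resistance. Expect about 120 µm of movement per stack without compression, about 24 µm with 40 µm spacers, and 1–2 µm with 30 µm spacers.

1. Calculate compression as 1 − (bead diameter / uncompressed worm diameter), aiming for about 0.5–0.6. Uniform 30 µm polystyrene beads suit your animals, whereas 15 µm beads will burst them. For unusual widths, try beads 0.4–0.5 times the width, treating that as an extrapolation.
2. Dissolve F127 at 30% w/v in cold water, add the beads, and store it at 4°C.
3. Pick about ten worms into 10 µL of buffer on a slide.
4. Spread cold suspension around the drop and on a coverslip. It gels near 12°C, so complete the mount within two minutes.
5. Lower the coverslip gel side down. Press evenly, pushing out the buffer, until it sits on one layer of beads, then let it set at room temperature.
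6. Follow a landmark in several animals every five seconds before choosing your crop or registration range. Results from other labs are mixed, so you need this check on your own setup. Mid-body shifts of tens of microns suggest too wide a gap.
7. Image for ten minutes or less, which worms tolerate well. An hour can reduce thrashing by about a fifth, and mitochondria fragment by three hours.
8. Lift the coverslip, dissolve the gel in buffer, and pipette the worms onto a plate. Compare their movement with that of unmounted controls.

Internal structures will still move a few microns, so fine features may need registration. The nose escapes compression and cannot be imaged well this way, and subtle effects on neuronal function remain untested.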